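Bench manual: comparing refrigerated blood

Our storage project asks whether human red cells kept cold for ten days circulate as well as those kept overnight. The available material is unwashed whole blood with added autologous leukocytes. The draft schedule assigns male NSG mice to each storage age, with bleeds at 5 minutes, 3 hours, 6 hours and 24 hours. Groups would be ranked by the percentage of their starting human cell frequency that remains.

1. Leukoreduce the material and use packed red cells for ranking. With leukocyte-enriched blood, the 5-minute bleed catches cells temporarily out of circulation. Their apparent release will probably put the 3-hour value above 100%, with no visible dip, masking storage damage. Packed cells should simply decline, halving in roughly 4 hours.
2. Equalize body weights and doses, using around one billion cells in 200 µl, because clearance seems saturable.
3. Spike each dose with about 20 µl of washed mouse red cells of confirmed fluorescence, and read an aliquot. Even packed cells suffer early losses that a baseline bleed conceals.
4. Bleed first at exactly 3 minutes, so that timing cannot masquerade as quality.
5. Compute recovery as the circulating human-to-tracer ratio over the aliquot's ratio, which avoids estimating blood volume. Verify tracer stability, and show raw and normalized frequencies too.
6. Run diamide-damaged cells to show that the assay detects injury. They should disappear faster from about 4 hours. These expectations rest on little evidence, so confirm them in a pilot.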